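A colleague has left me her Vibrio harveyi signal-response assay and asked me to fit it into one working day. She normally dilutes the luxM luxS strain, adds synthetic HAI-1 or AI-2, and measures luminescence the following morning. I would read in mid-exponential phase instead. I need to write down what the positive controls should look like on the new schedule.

Can I simply copy her acceptance limits? No, because moving the reading may change the blend of signals. This mutant retains cqsA, so by morning her HAI-1 wells probably contain CAI-1 as well. Mine will have had little time to accumulate it. With two kinds of receptor largely empty and still feeding phosphate into the relay, HAI-1 should barely lift the light.

I will provisionally expect HAI-1 alone to sit three orders of magnitude below equimolar AI-2. That makes it a poor positive control. A better one is 0.1 µM D-HAI-1 on top of 0.25 µM AI-2, which should be about twice as bright as that AI-2 dose by itself. I will include both single additions and vehicle, subtract the light blank, and divide by optical density. The mixture's rise over vehicle should exceed the two separate rises added together.

Experience elsewhere is mixed, so I will read one plate on both schedules before fixing limits. The CAI-1 account is also only an inference. Giving HAI-1 to a triple synthase mutant, with and without CAI-1, would test it.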